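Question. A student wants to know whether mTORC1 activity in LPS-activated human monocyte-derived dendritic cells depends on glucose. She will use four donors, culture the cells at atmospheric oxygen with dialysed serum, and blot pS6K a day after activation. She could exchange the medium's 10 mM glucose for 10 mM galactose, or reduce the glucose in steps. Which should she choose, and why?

Model answer. One design both removes a component and supplies something similar. Whenever the newcomer allows the measured outcome to continue by other means, the component's role is underestimated. Protein researchers risk this when they delete a motif and add a nuclear import signal to compensate: association with a partner can return, possibly because the added signal also binds, and the motif's contribution goes unnoticed.

Galactose is the newcomer here. It supports little glycolysis, but oxygenated cells may maintain their ATP by respiration. That happens in activated mouse dendritic cells, where the energy sensor AMPK stays inactive and mTORC1 stays active, even though HIF1α is lost. Their response involves shutting down nitric oxide production, so it may not transfer to human cells. Still, unchanged pS6K could lead her to deny a real dependence.

She should reduce glucose and add no other sugar, because substitution cannot be assumed to equal shortage. After activation in normal medium, she should wash cells into 10, 5, 2, 1 and 0 mM glucose, with a 20 nM rapamycin control and a viability stain. A side arm in galactose would settle the suspicion: masking should appear as raised pACC, the AMPK readout, and reduced pS6K in low glucose alone.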